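A mutation seen once, in one flask, makes replicate populations look less alike. Their similarity is scored as shared mutated genes divided by all mutated genes, so fleeting variants swell only the denominator. A treatment rich in them seems to evolve less repeatably, because the score counts something besides lasting change.

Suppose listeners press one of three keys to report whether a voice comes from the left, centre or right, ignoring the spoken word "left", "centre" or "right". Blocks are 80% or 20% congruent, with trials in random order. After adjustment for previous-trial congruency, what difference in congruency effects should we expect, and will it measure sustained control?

These blocks also differ in a second ingredient of the score, and such an imbalance can pass for the property being measured. Blocks correspond to treatments, and repeated word-response pairings to fleeting mutations. Those repeats favour congruent trials in the 80% block, so expect a larger effect there, possibly without any change in control.

In visual tasks, a word retrieves the response from its last occurrence, even several trials back, which previous-trial adjustment misses. This can explain the whole difference. Labs' results are mixed, and for speech it is only a suspicion, so check:

1. Before exclusions, find each word's latest earlier occurrence within listener and block.
2. Code response match as +0.5 and mismatch as −0.5.
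3. Fit congruency by block with and without this term, on identical trials. If the interaction vanishes, report that retrieval suffices.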